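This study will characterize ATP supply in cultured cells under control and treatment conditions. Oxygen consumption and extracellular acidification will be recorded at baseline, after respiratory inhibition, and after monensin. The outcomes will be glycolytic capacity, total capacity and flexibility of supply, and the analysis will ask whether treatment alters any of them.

Each condition will include identically treated sugar-free wells. Standard corrections can leave MCF7 cells with an apparent capacity near one sixth of the glucose value when no sugar is supplied, so we will determine whether our cells have a similar floor.

Wells assigned to 10 mM glucose, wells assigned to 2 mM glutamine only, and cell-free blanks will undergo 25 minutes of starvation. They will then receive fuel, rotenone plus myxothiazol (1 µM each), and monensin (100 µM), in that order. The floor will be judged after monensin, because a zero baseline does not rule it out.

Standard calculations will apply if sugar-free wells equal blanks, cells stay attached and glucose wells respond. A clear excess will be reported, and all three outcomes will be computed with it retained and removed. As removal is unproven as a correction, it will serve as a sensitivity analysis. Oxidative rates and pre-drug glucose rates will stay unadjusted.

Any changed conclusion will trigger matched post-drug lactate and proton measurements for both fuels. We will retain values near one lactate per proton and exclude clear excess acid.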